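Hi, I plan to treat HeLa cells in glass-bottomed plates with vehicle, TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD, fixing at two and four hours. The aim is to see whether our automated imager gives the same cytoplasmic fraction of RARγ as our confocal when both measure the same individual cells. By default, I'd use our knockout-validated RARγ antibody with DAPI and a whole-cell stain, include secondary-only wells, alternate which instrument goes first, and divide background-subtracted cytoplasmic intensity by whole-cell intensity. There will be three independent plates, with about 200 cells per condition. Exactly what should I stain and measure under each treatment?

We are comparing two instruments on the same fixed cells, so the treatments serve to supply a variety of RARγ distributions and cell shapes. TNF plus Smac mimetic should favour apoptosis, while TNF with cycloheximide and z-VAD is unlikely to cause necroptosis in HeLa cells, which generally lack RIPK3. Would we need cleaved caspase-3 or phospho-MLKL to sort that out? We would if we were attributing localisation to a death pathway, but a cell's fraction should agree between instruments whichever pathway is active.

Next we ask what could distort the comparison. Bleaching could affect the second image, but we alternate the order, and uniform fading largely cancels in a ratio. Knockout validation and secondary-only wells cover specificity and background. Some dying cells will detach, but they are lost to both instruments. Others will round up, and out-of-focus nuclear light may then inflate the cytoplasmic signal more on the imager. That would be a real disagreement of the kind we want to detect. The treatments might also move RARγ less than hoped, but we will see the range directly in the confocal values, and two regimens at two times give us a reasonable chance of a useful spread.

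For the measurement, we take the whole-cell mask from the cell stain and remove the DAPI mask to define cytoplasm. We then divide background-subtracted integrated cytoplasmic RARγ intensity by the integrated whole-cell value. Plotting each cell's difference between instruments against its mean gives us bias and limits of agreement, with the three plates as our independent replicates.

None of these risks seems likely to mislead us about agreement, so we go ahead as planned, staining for RARγ, DNA and the whole cell and measuring that same fraction under every treatment at both times.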